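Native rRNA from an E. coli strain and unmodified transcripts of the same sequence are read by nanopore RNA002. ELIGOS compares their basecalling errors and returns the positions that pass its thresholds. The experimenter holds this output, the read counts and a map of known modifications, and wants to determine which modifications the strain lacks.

The pore senses several nucleotides together, so the errors caused by a modification depend on its neighbours as well as its chemistry. With native error rate n and control error rate c, the odds ratio is

OR = [n/(1 − n)] / [c/(1 − c)].

Reasonable starting thresholds are OR ≥ 2.5 and adjusted P ≤ 0.00001. Losing a modification brings n towards c and OR towards 1, which removes the call. However, a fully modified site that barely disturbs basecalling also gives no call. Subtracting the calls from the known map confuses these cases.

Separating them requires the same site in its modified state. Therefore, process the parent identically, and treat an absence as a candidate loss only where the parent is called and coverage is good. Other absences are undetermined.

Chemical class cannot replace this test. The m6A at 23S A2030 is normally called, whereas m6A1618 is missed, as are the three m5C sites and m4Cm1402. A missing A2030 call thus suggests reduced RlmJ methylation and deserves a site-specific assay. Experience elsewhere is mixed, so test this pattern on your own wild type.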